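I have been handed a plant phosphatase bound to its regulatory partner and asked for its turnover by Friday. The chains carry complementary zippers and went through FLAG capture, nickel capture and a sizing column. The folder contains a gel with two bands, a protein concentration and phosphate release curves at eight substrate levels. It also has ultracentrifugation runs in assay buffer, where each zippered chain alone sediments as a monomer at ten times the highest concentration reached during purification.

A hasty answer would get the rate wrong if I fitted whole curves, including the parts that flatten as substrate runs out. I need initial slopes.

Could it also credit the wrong complex? That happens when a subunit prefers pairing with itself. EGF-bound EGFR/HER2 can come through this sort of purification with about half its dimers being EGFR homodimers. For that pair I would measure composition before assigning activity, and replace EGFR's dimerization arm, which breaks the homodimer but preserves HER2 binding and phosphorylation.

My chains both sediment as monomers well above any concentration they encounter here. With no stable homodimer to compete, I have no reason to make mutants or apply a mixture correction.

I will convert signal to phosphate using the standards, subtract the enzyme-free blank and fit the initial rates to the Michaelis–Menten equation. Dividing Vmax by the molar concentration of complex gives kcat. That goes into Friday's report, with its uncertainty, as the turnover of the zippered heterodimer.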